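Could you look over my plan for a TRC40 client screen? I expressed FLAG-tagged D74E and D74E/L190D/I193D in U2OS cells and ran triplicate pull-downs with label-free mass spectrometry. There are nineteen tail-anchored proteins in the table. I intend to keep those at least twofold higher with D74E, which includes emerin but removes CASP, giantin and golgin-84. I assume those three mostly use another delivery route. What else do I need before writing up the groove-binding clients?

Put those three back for now. Your filter assumes that the mutant groove is empty, but the aspartates can shift its preferences. All three golgins have a central transmembrane histidine, which flags likely retention by this mutant. Another delivery route would not explain their behavior, since even Sec61β, which manages without the pathway, is lost when the groove is mutated.

Here is how I would proceed.

1. Go through all nineteen segments and mark central histidines. Also calculate mean Kyte–Doolittle hydropathy. Values around 2.05 or above favor trapping, but do not use that as a cutoff.

2. Clone D74E/L190K/I193K, which is your most useful addition. Run it alongside empty vector, wild type and your two baits, pulling down from ultracentrifuged cytosol with no detergent or crosslinker.

3. Calculate (client/bait in each mutant) divided by (client/bait in D74E), and look at both increases and decreases. Blot the important candidates. Even a solid client such as Stx5 can sit near your twofold threshold.

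4. Count proteins lost with aspartates as ordinary groove binders. Those kept with aspartates but lost with lysines are probably charge-sensitive groove binders, which is what I would expect of golgin-84. Those kept with both may bind another way, perhaps as chaperone substrates. CASP may well fall there, so judge each golgin individually.

5. Stain for the endogenous proteins and test any diffuse pool by digitonin washout. Expect the aspartates to restore emerin localization, while giantin may remain diffuse.

6. Test your delivery-route idea by knocking down TRC40 and WRB together and measuring protein levels. Trapping without a decline points to backup routes. A decline without trapping could be indirect or reflect scarce precursor.

In the paper, present the electrostatic explanation as a hypothesis, because it rests on a few related proteins and overexpressed bait. Replace the golgin-84 histidine to test it, and avoid claiming a targeting intermediate from co-purification alone.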